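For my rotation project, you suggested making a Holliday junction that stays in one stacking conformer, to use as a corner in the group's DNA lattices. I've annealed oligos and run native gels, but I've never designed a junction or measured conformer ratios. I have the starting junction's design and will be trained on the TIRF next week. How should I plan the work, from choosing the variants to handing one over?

First ask the lattice builders which arms must stack, in what buffer, and how much bias is enough. I'd aim for at least 90%, since sequence biases a junction without truly locking it.

Design four to six variants, changing only the base pairs at the branch point, which largely determine stacking. Include the published, strongly biased J1 core, and keep your starting junction as a control. Avoid symmetry that permits branch migration, and check assembly in NUPACK.

Put Cy3, Cy5 and biotin on three separate arm ends, with arms around 11 base pairs. Anneal at about 1 µM, cooling slowly from 90 °C, and confirm one major band on a native gel containing magnesium. Before buying labeled variants, you can shortlist cheaply by comparing gel mobilities of versions with two long and two short arms.

Learn the TIRF on the starting junction, depositing about 50 pM and imaging in lattice buffer with Trolox and an oxygen scavenger. Collect a few hundred molecules per variant on three days. One peak can hide fast flipping, so slow exchange with 50 mM magnesium, then move the acceptor to the donor's other neighboring arm and check that high and low FRET swap.

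The lattice will use unlabeled junctions, and dyes could exaggerate a variant's bias even if your labeled control shows both conformers. Check that both acceptor positions give the same ratio and that the winner's dye-free long and short arm gel pattern agrees. If they disagree, compare it labeled and unlabeled by hydroxyl radical footprinting.

Finally, test the winner in a small lattice. Hand over its strand designs, annealing protocol, gel and conformer ratio with uncertainty, noting which construct you measured.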